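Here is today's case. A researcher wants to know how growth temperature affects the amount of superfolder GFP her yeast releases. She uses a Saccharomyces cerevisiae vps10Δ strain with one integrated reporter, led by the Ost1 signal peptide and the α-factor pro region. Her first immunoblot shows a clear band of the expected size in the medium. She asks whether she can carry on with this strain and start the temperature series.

Some of you will want to take out that pro region, so let us recall when you would be right. What does it do for superfolder GFP? Mainly, it rescues entry into the endoplasmic reticulum, the ER, when the signal peptide works posttranslationally. Ost1 works cotranslationally, so that job is already done. You still get faster ER export, but in wild-type S. cerevisiae you also get greater loss to the vacuole, and you collect less than with Ost1 alone. In Pichia, where this GFP scarcely reaches the vacuole, the same hybrid performs well.

Now, which receptor causes that loss? It is Vps10. Look at her genotype. She has no Vps10, so that route is closed, and it gives her no reason to rebuild anything. She should go ahead.

First, she grows replicate cultures from the same integrant and divides them among her temperatures. Second, she moves the cells into fresh medium and collects for a fixed interval, recording cell density. Third, she separates cells from medium and immunoblots both, staying within the linear range of detection. Fourth, she normalizes the secreted signal to the amount of cells and compares temperatures, using the cell fraction to see whether protein is accumulating inside. Finally, she checks band size in every condition, since leader removal can be incomplete. If she finds carboxypeptidase Y in the medium, that is expected with a full VPS10 deletion.

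Notice that I have not promised you that her leader beats Ost1 alone. She only needs a working reporter. Our understanding comes largely from this one GFP, and different labs get different rankings with different cargoes, even fluorescent ones. If she changes protein, or needs the highest yield, she should check Ost1 alone, the hybrid and the complete α-factor leader in her own strain, asking how much comes out and whether it is properly cleaved.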